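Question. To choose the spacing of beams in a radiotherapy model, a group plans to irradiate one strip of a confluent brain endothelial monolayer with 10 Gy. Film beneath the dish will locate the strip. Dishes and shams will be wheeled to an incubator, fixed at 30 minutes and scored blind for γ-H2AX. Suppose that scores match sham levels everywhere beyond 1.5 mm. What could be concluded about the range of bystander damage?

Model answer. The range is being measured in cultures whose fluid is disturbed between stimulus and readout. If a signal simply spread from a source, stirring should extend its reach. But where each responding cell renews the signal, progress can depend on messenger collecting near the cell surface. Stirring disperses that supply, and so probably shortens the chain.

Here the renewal is thought to involve ATP release and calcium signalling, which begin within minutes, and the trolley provides the stirring. The result would therefore give only the detectable range in transported dishes at 30 minutes. Treating 1.5 mm as a biological limit could lead the group to assume that cells between their beams are spared when they are not. The shams offer no protection against this error, because they have no radiation-induced signal to lose.

Movement can lower bystander damage 1.5–3 mm from the field in these cells, so the result should be reported as a probable underestimate. Support for the effect is narrow, and no correction factor exists. To find the undisturbed range, the group should keep dishes warm and motionless, in the same medium, from irradiation to fixation. Wheeled dishes should be run alongside and fixed at the same time, with shams for each handling. After subtracting the sham percentage of positive nuclei, the stationary excess minus the wheeled excess, over a band chosen in advance, estimates what the journey costs.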